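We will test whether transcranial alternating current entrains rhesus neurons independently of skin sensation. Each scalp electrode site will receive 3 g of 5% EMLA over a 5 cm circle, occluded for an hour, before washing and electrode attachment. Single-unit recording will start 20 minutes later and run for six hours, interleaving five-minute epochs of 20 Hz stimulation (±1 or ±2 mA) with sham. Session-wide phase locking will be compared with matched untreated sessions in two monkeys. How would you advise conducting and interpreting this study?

EMLA regimens were developed for brief procedures on human skin and rely on a drug depot that blood flow gradually clears. The dose here, about 1.5 g per 10 cm², is conventional, but an hour's application typically numbs for only one to two hours after removal. Well-perfused rhesus scalp is unlikely to retain it longer. After the 20-minute wait, roughly 40–100 of the 360 recording minutes would be covered, leaving about 70–90% with returning or normal sensation.

EMLA also blocks pain better than touch, so even early epochs may retain afferent input, particularly at ±2 mA.

As planned, treated and untreated sessions will probably look similar whether or not skin input drives entrainment, so similarity would not demonstrate independence. Restrict the main comparison to roughly the first hour after removal, against the same window in untreated sessions, and finish as much setup as possible beforehand. Verify the block before and after that window using behavioural detection or somatosensory responses at each current. Use more short sessions, since reapplication disturbs the electrodes and adds methaemoglobinaemia risk. Locking that persists undiminished during a verified block would support independence from skin sensation, though it would not exclude retinal stimulation.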